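Any bacteriologist would expect two cultures of one strain, diluted to the same cloudiness, to behave alike. But Acinetobacter that spent the previous day standing still lays down much more biofilm than Acinetobacter that spent it shaking. Chemical messages probably build up in the undisturbed tube and prime attachment.

A worm biologist might likewise expect one heat shock to give one response. Yet nematodes raised at 24°C rarely form the large gonad-core stress granules seen in those raised at 20°C. We don't know the mechanism. What links these cases is that upbringing shows through a perfectly uniform test.

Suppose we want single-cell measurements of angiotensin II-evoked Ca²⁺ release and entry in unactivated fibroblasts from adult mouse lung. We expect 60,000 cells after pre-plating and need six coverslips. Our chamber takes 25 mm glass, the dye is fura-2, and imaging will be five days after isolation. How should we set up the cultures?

Whatever we choose becomes these cells' upbringing, as the still tube or warm incubator was. With few cells and large coverslips, the default would be days at about 20 cells/mm². Their counterparts from adult mouse heart, grown sparsely, turn myofibroblast-like within about five days, with reduced release and entry that can be unmeasurable. The reason is unknown, and lung cells may differ, but we should suspect that we could wrongly declare them unresponsive.

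Borrow the cardiac method, then. Place 10,000 cells in a 10 µL drop on dry glass, keep it from drying for 1–2 hours, and add medium. Aim above about 300 cells/mm², and measure small regions within individual cells where they touch. In the first preparation, seed three coverslips this way and spread the other three, then compare Ca²⁺ responses and α-smooth muscle actin. If lung behaves like heart, the patches should give stronger signals and less staining.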